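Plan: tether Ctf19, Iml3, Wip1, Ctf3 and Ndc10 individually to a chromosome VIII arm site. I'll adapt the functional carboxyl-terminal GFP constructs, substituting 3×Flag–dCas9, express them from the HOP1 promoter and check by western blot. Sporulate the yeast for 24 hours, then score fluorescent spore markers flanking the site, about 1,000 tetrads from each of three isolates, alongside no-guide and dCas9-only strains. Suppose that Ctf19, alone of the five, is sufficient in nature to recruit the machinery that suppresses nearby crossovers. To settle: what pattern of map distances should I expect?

The no-guide strains give the baseline for each fusion, and guided dCas9 alone shows whether simply occupying the site affects recombination. A single bound dCas9 covers only a few tens of base pairs in an interval of many kilobases, so these controls should agree closely.

Could dCas9 inactivate its partners? At about 160 kDa, it is roughly six times the mass of GFP. To hide the effect, it would have to prevent Ctf19 from folding or cover the surface that recruits the suppressing machinery. However, it goes on the same terminus that already tolerates a folded GFP domain, it folds as a separate unit, and 3×Flag provides a flexible spacer. Ctf19 also recruits the cohesin loader through its flexible amino-terminal tail, at the other end of the protein from the fusion. Extra mass alone is therefore little reason to expect failure, and the western will reveal degradation or poor expression. The other four are insufficient by assumption, so they should give baseline values either way.

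Three isolates provide about 3,000 tetrads per construct. For an illustrative 10 cM interval, about a fifth would be tetratypes, giving a standard error of roughly 0.4 cM per construct and 0.5 cM on a difference. A fall of 2 cM should therefore be clear if the isolates agree. Suppression should be local, so crossovers can still occur in more distant parts of the interval, and the distance should not fall to zero. The exact drop depends on how much of the interval's recombination lies near the tether.

Expect a reproducibly shorter map distance only with Ctf19–3×Flag–dCas9 plus the targeting guide. The Iml3, Wip1, Ctf3 and Ndc10 fusions should stay at about the dCas9-only value, as should all the no-guide strains, including Ctf19.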